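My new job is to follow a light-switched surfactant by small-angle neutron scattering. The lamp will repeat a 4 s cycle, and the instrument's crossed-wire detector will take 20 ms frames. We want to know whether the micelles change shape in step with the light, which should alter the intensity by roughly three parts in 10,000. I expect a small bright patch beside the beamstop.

I need to check the detector first. On D22, with 50 ms frames and 10 s cycles, leaked spots can oscillate by nearly one part in a thousand, surviving cycle-mean subtraction and likely contaminating low Q. Mine may differ.

I'll minimize leakage, avoid normalizing by the unchecked patch, and measure water with my usual cycle, framing and beamstop, long enough to resolve my signal. Negligible modulation in both bright pixels and radial averages means no detector correction. Otherwise, I'll record an identically cycled blank and subtract its mean-removed frames from my sample's, on a common scale.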